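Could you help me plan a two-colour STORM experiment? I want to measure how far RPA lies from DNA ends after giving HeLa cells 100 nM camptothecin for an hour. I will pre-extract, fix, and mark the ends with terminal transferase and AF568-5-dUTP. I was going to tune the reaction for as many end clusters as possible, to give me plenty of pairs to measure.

Tune for the clusters that camptothecin adds, because background clusters contribute misleading distances. Briefer or dNTP-richer reactions reportedly give fewer signals in such cells, though whether they miss real breaks is unresolved.

Begin with 50 µM dye-dUTP and 10 µM total dNTPs for 12 hours at 37 °C. Separately try one hour, and 100 µM dNTPs. Label treated and untreated cells each way, with enzyme-free controls for both times and fixed thresholds. Take the largest treated-minus-untreated count with a low enzyme-free background, and interpret your RPA distances against those from untreated cells.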